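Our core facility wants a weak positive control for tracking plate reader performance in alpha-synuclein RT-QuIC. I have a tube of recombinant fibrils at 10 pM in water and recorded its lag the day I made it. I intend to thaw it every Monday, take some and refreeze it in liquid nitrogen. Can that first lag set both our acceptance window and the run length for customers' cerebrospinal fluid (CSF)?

Your control could drift while the reader stays perfect. Dilute fibrils in water can rise markedly earlier after one freeze-thaw and earlier still after five. Store concentrated single-use portions instead, and dilute one each Monday. Fibrils in CSF seem to tolerate cycling, but the evidence is narrow, so compare zero, one and five cycles in both liquids yourself.

Set run length separately by spiking equal doses into water and seed-negative CSF from several people. CSF may quicken or suppress the reaction. Allow for the slowest, and warn customers that lag-derived amounts are approximate between donors.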